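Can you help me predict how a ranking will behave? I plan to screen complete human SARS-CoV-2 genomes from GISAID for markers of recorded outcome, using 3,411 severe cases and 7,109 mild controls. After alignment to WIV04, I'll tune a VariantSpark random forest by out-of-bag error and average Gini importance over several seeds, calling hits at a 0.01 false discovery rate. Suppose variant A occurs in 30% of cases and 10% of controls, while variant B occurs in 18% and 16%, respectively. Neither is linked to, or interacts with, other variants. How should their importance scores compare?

Gini importance accumulates the impurity removed by splits on a variant, so a single split at the root gives a useful guide. Variant A has about 1,023 case carriers and 711 control carriers, making 59% of carriers severe against 27% of non-carriers. Variant B has about 614 and 1,137, giving 35% against 32%. The impurity decrease is twice the product of the two branch fractions and the squared difference in case proportion. This is roughly 0.028 for A and 0.00028 for B, a hundredfold gap.

The roughly two-to-one excess of controls could be a concern, since imbalance pushes predictions towards the majority class and can influence tuning by out-of-bag error. To change this ranking, however, it would have to favour B about a hundredfold. Repeating the calculation with equally weighted classes gives roughly 0.031 and 0.00035, still about ninetyfold. With thousands of genomes in each class, the imbalance is immaterial to this comparison.

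Gini importance also favours common variants and collects chance gains deep in the trees. Both variants are present in about 16.5% of genomes, so neither has a frequency advantage. Chance gains, together with occasions when B is offered for splitting and A is not, can narrow the ratio but should not reverse it. The stated absence of linkage and interactions removes the other main ways of redistributing importance.

Variant A should therefore score far above B, consistently across seeds, probably by a factor of tens, although the exact ratio depends on tree depth and the number of variants tried per split. A should comfortably pass the 0.01 false discovery threshold. B, whose unadjusted single-variant p-value is only about 0.01, should lie near the background and will probably not be called in a genome-wide screen.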